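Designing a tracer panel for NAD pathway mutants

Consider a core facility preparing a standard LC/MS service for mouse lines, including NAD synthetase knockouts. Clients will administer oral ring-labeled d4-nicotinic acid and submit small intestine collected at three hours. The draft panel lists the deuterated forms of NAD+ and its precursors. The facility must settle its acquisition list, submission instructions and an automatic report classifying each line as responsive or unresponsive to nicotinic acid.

The panel must include unlabeled NAD+, and every submission must include saline controls of the same genotype. In synthetase knockouts, this dose brings intestinal NAD+ close to dosed wild-type levels through an increase in the unlabeled form. The draft panel would classify that substantial response as a failure, and channels never acquired cannot be recovered afterward.

**Submission.** Require dosed and saline groups for mutants and wild types. Specify d4-NA in saline by gavage, at a starting dose equimolar to 400 mg/kg nicotinamide riboside (NR), with tissue frozen three hours later.

**Preparation.** Homogenize tissue in ice-cold 50% methanol at 50 mg/mL. Add 600 µL chloroform to 600 µL homogenate, mix, and centrifuge for 10 minutes at 13,000×g and 4 °C. Extract the aqueous phase again in the same way. Dry it, reconstitute in water and filter.

**Acquisition.** Cover M+0 through M+4 for NAD+, NR, nicotinic acid riboside (NAR) and nicotinamide. Apply natural-abundance correction and standard curves to obtain amounts per tissue mass. The intact tracer ring yields M+3 or M+4 NAD+, with M+3 predominating in wild types.

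**Calculation.** For each genotype, the software should subtract the saline mean from the dosed mean for unlabeled, labeled and total NAD+, attaching a confidence interval to each difference.

**Annotation.** A predominantly labeled increase can be summarized by label incorporation. A predominantly unlabeled one should trigger a table of pool sizes. Add "consistent with base exchange" when labeled NAR and unlabeled NR both increase while nicotinamide remains unlabeled, and otherwise print "route undetermined." The report should name no enzyme, since the candidate, BST1, would be established only by loss of the rise in animals lacking both it and the synthetase.

**Classification.** Base the final call on total NAD+. Mark a line responsive when the interval for its total difference lies above zero, and otherwise report no detectable expansion.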